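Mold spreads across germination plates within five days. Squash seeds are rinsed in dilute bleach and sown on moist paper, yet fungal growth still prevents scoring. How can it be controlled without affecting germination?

The likeliest source is fungus in or under the seed coat that survives a brief rinse. Work through these steps in order.

1. Strengthen the disinfection. Wash off any pulp, dip seeds in 70% ethanol for 30 seconds, then agitate for 10 minutes in fresh 1% sodium hypochlorite with a drop of Tween 20. That is one part 5% bleach to four parts water. Rinse four times in sterile water.

2. Limit spread between seeds. Discard cracked ones, sow five to ten per large dish, and remove moldy seeds promptly, recording them. Drain free water, which favors rot.

3. Exclude contamination from materials by using sterile paper, water and forceps.

4. Incubate at 25 to 28 °C and score daily from day two, so radicles emerge ahead of the mold.

To locate the source, include plates without seeds. Mold on those implicates materials or handling, while growth starting only on seeds implicates the lot.

If it persists, the infection is probably internal. Try a labeled thiram or fludioxonil seed treatment, or use a cleaner lot. Removing the coats also helps, but alters germination, so avoid it in dormancy or vigor tests.

Before adopting any treatment, compare germination speed and final percentage against your current method using four replicates of 25 seeds.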